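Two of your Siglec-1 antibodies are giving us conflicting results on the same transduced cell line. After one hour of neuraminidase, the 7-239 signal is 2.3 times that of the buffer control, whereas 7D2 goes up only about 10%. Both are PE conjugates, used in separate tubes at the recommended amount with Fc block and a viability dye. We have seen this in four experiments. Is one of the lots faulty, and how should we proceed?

A faulty lot is unlikely. This is the pattern expected from cis masking: Siglec-1 binds sialic acids on its own cell, which hinders 7-239 despite its high affinity. Neuraminidase removes them, so staining rises without any extra receptor. 7D2 is much less affected, although both clones block ligand binding. A real increase in receptor should raise both signals similarly.

It may also be that 7-239 is below saturation, where staining is sensitive to changes in access and surface charge. The recommended amount can be too little for a transduced line, though more may not overcome masking. Less likely, neuraminidase is increasing nonspecific 7-239 binding. Also check your existing files to make sure 7D2 is within the detector's linear range, and lower the PE voltage if it is not.

One experiment should separate these. Titrate both clones in twofold steps from a quarter to four times the recommended amount, on treated and buffer control cells, with the parental line alongside. Wash out the enzyme, stain equal cell numbers for 30 minutes on ice, and compare medians after subtracting background. Confirm desialylation by loss of MAL-II or gain of PNA staining.

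If the gap closes with more 7-239, use that saturating amount. If it persists at the plateau and parental cells stay negative, that supports masking, since a plateau need not mean every receptor is labelled. If treated parental cells brighten enough to account for the gain, it is background, and 7D2 is the safer reagent. Should you need the mechanism, the R116A mutant, which cannot bind sialic acid, should lose an effect caused by cis binding, provided both clones still recognise it.

Meanwhile, use 7D2 as your approximate measure of expression across treatments, once you know it is on scale and specific. Read 7-239 as reflecting accessibility as well as abundance, and keep the clones in separate tubes. If either antibody stains poorly on a known positive, such as monocytes given interferon alpha overnight, send us the lot numbers and titration files so we can investigate.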